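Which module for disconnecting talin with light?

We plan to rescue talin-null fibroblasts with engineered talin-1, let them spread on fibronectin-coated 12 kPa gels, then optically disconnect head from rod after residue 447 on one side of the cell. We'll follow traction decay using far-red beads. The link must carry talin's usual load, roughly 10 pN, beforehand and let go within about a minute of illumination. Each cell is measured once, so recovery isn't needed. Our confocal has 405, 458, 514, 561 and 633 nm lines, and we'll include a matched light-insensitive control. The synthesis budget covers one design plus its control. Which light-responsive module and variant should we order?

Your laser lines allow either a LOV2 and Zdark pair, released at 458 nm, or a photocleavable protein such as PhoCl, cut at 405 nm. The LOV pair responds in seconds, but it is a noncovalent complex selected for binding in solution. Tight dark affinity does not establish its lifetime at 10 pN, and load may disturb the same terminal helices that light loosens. But is PhoCl's release any better assured? A cut backbone still leaves a peptide lodged in the barrel, and you can't assume that talin's pull clears it in time.

The choice rests on what has been measured for these modules, which is limited and couldn't be predicted. PhoCl and PhoCl2c risk leaving talin functional despite prolonged, strong illumination, for no established reason. AsLOV2-Zdk2 bears your load for minutes in darkness, yet gentle blue pulses disconnect it within tens of seconds, most reliably with slow-rebinding V416L.

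Order the head through residue 447 followed by AsLOV2 V416L, coexpressed with Zdk2 fused ahead of the rod, plus a light-insensitive AsLOV2 counterpart. Verify that cells spread and pull in the dark, and that repeated 458 nm pulses relax the lit side while leaving the control unaffected.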